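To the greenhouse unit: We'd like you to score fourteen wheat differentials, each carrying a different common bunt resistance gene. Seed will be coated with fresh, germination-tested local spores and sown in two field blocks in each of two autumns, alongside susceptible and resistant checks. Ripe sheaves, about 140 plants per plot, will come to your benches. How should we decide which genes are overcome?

Dead inoculum is the usual fear, but your germination test covers that.

A verdict issued from a greenhouse also brings to mind how organisms raised artificially can succumb to attacks that they withstand outside. For that to happen, the artificial conditions must act on the living organism. Wheat given long, constant chilling and then grown indoors can exceed the bunt cutoff despite resisting in the field, probably because of the cold. Your plants, however, will germinate, overwinter and ripen outdoors, and their infection will be settled before we see them.

These are field results, so the ordinary cutoff applies. We'll count any head with a bunted spikelet and report bunted heads as a percentage of all heads. Provided the susceptible check reaches 50%, call a gene overcome if it exceeds 10% in both seasons, and keep it if it stays at or below 10%.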